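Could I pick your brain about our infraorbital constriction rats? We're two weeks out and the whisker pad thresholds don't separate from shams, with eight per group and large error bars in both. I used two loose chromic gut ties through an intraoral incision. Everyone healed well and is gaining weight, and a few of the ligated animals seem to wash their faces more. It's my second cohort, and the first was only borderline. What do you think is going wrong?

My first suspect is inconsistent constriction, with only some rats developing neuropathy. That would fit two weak cohorts and extra washing in just a few. However, large scatter in the shams means the testing is contributing too, and two weeks can be early, since this model often has an initial period of reduced responsiveness before hypersensitivity appears.

Keep this cohort and retest at three and four weeks. Meanwhile, plot each rat against its own baseline and opposite side, using log thresholds, and have someone blind retest them on two consecutive days. Shams that jump around point to measurement. Stable shams with ligated rats splitting into sensitive and unchanged point to surgery. Ligated rats with raised thresholds suggest the early numb phase or overtight ties.

To reduce the noise, rehabituate for a few days and use one tester, one time of day and one spot on the pad. Touch only when the rat is still, avoid brushing the whiskers, and separate brisk withdrawal, attack or wiping from simple orienting. Check that shams are not sitting at either end of your filament range. Also film ten undisturbed minutes and score isolated face grooming blind, since that may reveal an effect the filaments miss.

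At the end, dissect every nerve to see whether the ties are in place and surround the whole bundle. It is broad and flat, so catching only part is easy through the mouth. Next time, use magnification and place 4-0 or 5-0 ties about 2 mm apart, tightened to just indent the nerve and slow its surface blood flow without stopping it. If exposure remains the difficulty, the distal approach through a small facial incision is easier, though the wound is closer to your test site.

Eight per group is thin for this model, so plan on roughly 10 to 12, checked against your own variance, and set any exclusion rules in advance.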